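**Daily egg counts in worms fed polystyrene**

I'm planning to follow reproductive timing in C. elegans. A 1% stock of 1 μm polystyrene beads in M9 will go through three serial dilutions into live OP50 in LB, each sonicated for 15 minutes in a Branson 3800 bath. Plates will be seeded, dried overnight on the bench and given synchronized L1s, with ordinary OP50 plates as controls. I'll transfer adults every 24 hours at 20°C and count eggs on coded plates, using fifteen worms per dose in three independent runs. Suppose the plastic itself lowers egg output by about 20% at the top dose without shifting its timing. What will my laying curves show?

A larva placed on these plates meets both beads and bacteria that have been sonicated, whereas a control larva eats untreated bacteria. If sonication spoiled the food, the worm could mature later or lay fewer eggs for reasons unrelated to plastic.

For an OP50 cell, however, fifteen minutes in a cleaning bath means diffuse ultrasound, weakened by the tube wall, and probably a few degrees of warming. This is far gentler than the probe treatment used for lysis, and even cells carried through all three dilutions should largely survive. They then sit overnight on a nutrient plate with LB and keep growing while the larvae develop. Changing egg output would take a lasting shortage or alteration of food, which modest losses followed by regrowth are unlikely to cause. The small amount of M9 added is harmless.

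The worm therefore feeds on an ample live lawn, swallowing the bacterium-sized beads as it goes. Each daily transfer may interrupt laying briefly, but the pause is small against 24 hours and is shared by controls. Moving onto a fresh plate of the same dose keeps the exposure continuous.

The curves should have the same shape, starting together, peaking around the second day of adulthood and tailing off by about the fifth. The top-dose curve should sit at about 80% of the control each day, with the largest absolute gap at the peak. As a rough illustration, a control total of 280 eggs would fall to about 225.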